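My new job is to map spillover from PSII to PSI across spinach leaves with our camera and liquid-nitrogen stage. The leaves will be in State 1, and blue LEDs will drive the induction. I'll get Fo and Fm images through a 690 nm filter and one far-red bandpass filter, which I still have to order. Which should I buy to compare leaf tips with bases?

I should scan before ordering, measuring R = Fv/Fm every 10 nm over 730–780 nm, and try a filter at the minimum. A redder filter sounds cleaner, but in such leaves R bottoms out near 750 nm, so going further raises apparent spillover.

I'll map S = [R(λ)/R690 − γ]/(1 − γ), varying γ, the direct PSII share of Fm, over 0–0.20, which is workable at 760 nm. One γ for the whole image always preserves the ranking, so I'll report only contrasts that persist when tips and bases get different values.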